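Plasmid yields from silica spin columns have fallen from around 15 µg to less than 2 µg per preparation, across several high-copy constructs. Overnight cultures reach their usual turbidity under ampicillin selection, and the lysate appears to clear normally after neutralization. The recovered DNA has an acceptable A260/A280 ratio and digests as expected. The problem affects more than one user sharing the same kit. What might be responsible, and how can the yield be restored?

The likeliest culprit is the shared wash buffer, with ethanol either never added or lost through a loose cap. Without enough ethanol, the wash strips plasmid off the silica, leaving a small amount of perfectly good DNA. Use a new bottle made up with the stated volume of 96 to 100% ethanol. Don't trust the tick on the lid or top up by guesswork.

Next, consider the other shared components. Lysis buffer can precipitate SDS in the cold or lose alkalinity when left open, even though neutralization still gives a convincing precipitate. Warm it to 37°C to dissolve crystals, or replace it if old. A neutralization buffer swapped in from another kit may lack the chaotropic salt needed for binding, and old columns can bind poorly. Acidic water also elutes poorly, so use 50 µL of 10 mM Tris at pH 8.5, warmed to about 60°C, and let it stand on the membrane for two minutes.

The other real possibility is failing ampicillin, especially if everyone shares a stock. Plasmid-free cells reach normal turbidity, so growth is no reassurance. Start from a freshly streaked colony, use fresh ampicillin or carbenicillin at 100 µg/mL, and harvest at 12 to 16 hours.

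To separate these in an hour or so, split one culture three ways and prepare it with the suspect kit, the suspect kit with fresh wash buffer, and a borrowed working kit. Rescue by fresh wash settles it. Rescue only by the borrowed kit implicates another buffer or the columns, which you can swap individually. If all three are poor, plate diluted culture with and without ampicillin, where far fewer colonies on ampicillin indicates plasmid loss.

Keep the flow-through and wash from the suspect prep, since precipitating them and running a gel shows where the DNA went. If you need plasmid meanwhile, precipitate the cleared lysate with 0.7 volumes of isopropanol and wash with 70% ethanol, which is adequate for diagnostic digests.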